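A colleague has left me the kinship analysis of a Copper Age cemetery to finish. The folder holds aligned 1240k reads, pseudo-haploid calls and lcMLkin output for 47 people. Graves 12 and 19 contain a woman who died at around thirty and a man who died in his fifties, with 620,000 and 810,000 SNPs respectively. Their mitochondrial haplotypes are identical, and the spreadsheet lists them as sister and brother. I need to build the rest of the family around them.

What does that label rest on? Only k0, the estimated fraction of their genomes with nothing inherited in common. A mother and son would also match in mitochondria, and lcMLkin can push such a pair into the sibling cluster with SNP counts as good as these. I know of no reliable rate for that mistake. A wrong tree might never produce an obvious conflict, so the checks come first.

1. Both clear roughly 500,000 SNPs, so I'll impute them one at a time with GLIMPSE and run ancIBD. For all eligible pairs, I'll chart how many segments exceed 12 cM against their combined length. A few very long segments covering virtually all the autosomes would mean parent and child. More pieces covering some three quarters would mean siblings.

2. Without using imputation, I'll calculate mismatches per overlapping SNP along each chromosome, taking b from the cemetery's unrelated pairs. Sharing zero, one or two copies gives b, 0.75b or 0.5b. Either relationship averages 0.75b, so I need the shape. Siblings visit all three levels for long stretches, and a mother and son hold the middle one.

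3. I'll begin at 1 Mb and widen until the standard error, sqrt(p(1−p)/n) for mismatch rate p over n SNPs, is comfortably below 0.25b. Secure pairs of each type with similar coverage will show me what noise looks like.

4. If both checks point the same way, I'll follow them over the spreadsheet. If they disagree or lack data, the pair stays first degree, type unresolved.

5. Siblings go on one row, and parent and child on successive rows. Her dying younger doesn't stop her being his mother. For direction I'll use other relatives, since a son would be related to his father's family and she would not. Without such evidence I'll leave it open.

Last, I'll test the tree's predicted sharing for every other pair and inspect runs of homozygosity, because close inbreeding would alter these expectations.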